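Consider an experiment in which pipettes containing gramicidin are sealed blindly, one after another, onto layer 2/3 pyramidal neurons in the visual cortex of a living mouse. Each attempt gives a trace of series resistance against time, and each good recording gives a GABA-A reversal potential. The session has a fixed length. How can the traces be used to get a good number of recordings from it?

Gramicidin forms pores in the sealed membrane, and series resistance falls as they accumulate. With a fresh, warm 80 μg/mL mix, successful patches fall about twentyfold, to roughly 50 MΩ, within 10 minutes. By then, a typical success is well under 100 MΩ.

Now take a seal still above 100 MΩ. Let q be its chance of becoming usable if you keep waiting, and w the average extra minutes spent. Let p be the success rate of a new attempt, and t its average duration, including changing pipettes. Waiting pays only if q/w exceeds p/t.

Experience suggests that q is near zero, so the customary 30–60 minutes probably wastes 20–50 per failure. However, q would also look small if slow patches were abandoned before maturing, so the advantage of restarting is unproven. Following about ten slow seals for up to an hour, with losses and ruptures as failures, would reveal only a large benefit.

Unless you find one, record once resistance stabilizes below 100 MΩ, and begin again if it is still higher at 10 minutes.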